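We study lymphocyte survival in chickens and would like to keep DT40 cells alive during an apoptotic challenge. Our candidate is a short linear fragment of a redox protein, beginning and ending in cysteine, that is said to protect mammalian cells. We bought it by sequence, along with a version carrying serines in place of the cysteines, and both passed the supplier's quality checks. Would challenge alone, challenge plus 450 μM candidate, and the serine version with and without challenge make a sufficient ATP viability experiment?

The customary design lets the serine analog vouch for safety, but that analog cannot reveal harm that depends on thiols. A peptide with terminal cysteines can be protective when acetylated and amidated, yet very damaging with free ends, even while its uncapped serine analog is harmless. Your layout could mistake that damage for a species difference.

First compare the certificate with the original methods, since papers often omit caps from the abbreviated name. If yours shows H- and -OH, anticipate toxicity at 450 μM. Buy both peptides again with Ac- and -NH2 ends.

Next, give unchallenged DT40 cells 10 to 600 μM candidate, keeping your planned medium, density and duration. This matters because the toxicity is poorly documented and its threshold is unknown. Compute viability as 100 × (treated − blank)/(untreated − blank), and keep doses scoring about 90% or more.

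Finally, reduce the capped candidate with dithiothreitol, match the carryover in every control, and add it together with the challenge. Read membrane integrity alongside ATP. The mammalian dose may not transfer.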